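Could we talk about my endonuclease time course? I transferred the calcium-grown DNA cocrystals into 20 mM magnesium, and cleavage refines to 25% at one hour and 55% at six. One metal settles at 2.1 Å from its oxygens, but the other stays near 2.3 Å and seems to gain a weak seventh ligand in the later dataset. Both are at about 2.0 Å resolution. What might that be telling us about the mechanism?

It may be telling you more about incomplete calcium exchange than about mechanism. Magnesium strongly prefers six ligands near 2.1 Å, like your first metal, while calcium readily takes seven at 2.3 to 2.5 Å. Your second site probably holds a mixture, and since calcium inhibits many endonucleases, the slow cleavage could largely reflect exchange.

The seventh ligand needs care, because calcium character should fade with time. At 55% cleavage, you may be seeing mutually exclusive substrate and product positions of a water or phosphate oxygen. Alternatively, the product site may favor calcium. Refine both states with linked occupancies and see whether that ligand tracks the product fraction.

The quickest identity check is an anomalous difference map from each dataset. A peak supports calcium, though absence means little unless the phosphorus atoms show. Positive difference density or an unusually low B when modeled as magnesium points the same way. Loosen the metal restraints too, as 0.2 Å is close to coordinate error here.

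Next time, wash through several calcium-free drops, compare 20 and 100 mM magnesium, and collect near 1.9 Å wavelength. A manganese soak would independently mark which sites exchange. If the long distances persist with calcium gone and both states modeled, a real loosening of that site after cleavage becomes worth proposing.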